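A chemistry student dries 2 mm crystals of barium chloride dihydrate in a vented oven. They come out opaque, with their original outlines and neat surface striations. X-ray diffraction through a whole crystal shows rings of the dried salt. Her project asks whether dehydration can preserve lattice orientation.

1. Do the rings settle her question?

No. In similarly sized gypsum, trapped water apparently dissolves and randomly redeposits the interior beneath an aligned surface. Her salt might do the same.

2. What should she do next?

She should grind fresh crystals to micrometre size before heating them uncovered, then promptly record electron diffraction from several individual grains, checking for beam damage.

3. What would support preserved orientation?

A formerly single grain should give single-crystal spots that index as the product. She needs this direct evidence because gypsum's behaviour may not extend to other hydrates.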